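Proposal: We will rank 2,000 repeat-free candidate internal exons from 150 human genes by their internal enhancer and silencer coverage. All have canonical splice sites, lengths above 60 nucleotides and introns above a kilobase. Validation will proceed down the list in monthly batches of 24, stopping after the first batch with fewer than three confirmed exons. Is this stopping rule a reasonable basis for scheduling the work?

Review: A stopping rule is only as good as the ordering beneath it, and this ordering compares raw levels across unlike locations. Under those conditions, neighbours can crowd the top together merely because they share a favourable background.

A few introns with many enhancers and few silencers throughout could thus fill a batch with pseudo-exons. The low yield would end the project while real exons, conspicuous only within their own regions, remained further down. The team would wrongly infer that little was left to find.

Fix the ranking before the calendar. Real exons generally contrast with their flanking introns and most pseudo-exons don't, which makes contrast the better guide, above all for silencers. For each list, calculate (De − Di) / max(De, Di), with De the motif coverage of the exon shortened by three nucleotides at each end. For Di, pool 100 nucleotides from each intron, omitting the 20 before and 6 after the exon. Try combining both contrasts with splice-site strength by logistic regression. That combination is unproven, so compare it with the original ranking on held-out known examples, and set the stopping rule afterwards.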